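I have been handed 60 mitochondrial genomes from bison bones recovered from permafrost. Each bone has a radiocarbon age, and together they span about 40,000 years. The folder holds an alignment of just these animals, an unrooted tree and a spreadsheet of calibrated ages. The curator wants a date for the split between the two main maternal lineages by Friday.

A rushed answer could date that split from the wrong root. TreeTime, or rtt followed by node.dating, would root by root-to-tip regression, treating related bison as independent points. A misplaced root then forces durations that the substitutions don't support. Even with a perfect clock, I'd expect very roughly one such fit in three to fail diagnostics, versus one in twenty or fewer when the root is fitted with the dates. Those odds aren't established for ancient DNA, so I need my own checks.

I'll convert branch lengths to substitution counts and ages to calendar dates, then run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. The regression plot will serve only as a first look at temporal signal, however good its R².

Afterwards I'll use DiagnoDating to see whether simulated branch lengths resemble mine and whether residuals on posterior trees look standard normal. If either check fails, I'll inspect the extreme branches and think about rate variation or population structure. Even if both pass, the curator should hear that the date depends on the model.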